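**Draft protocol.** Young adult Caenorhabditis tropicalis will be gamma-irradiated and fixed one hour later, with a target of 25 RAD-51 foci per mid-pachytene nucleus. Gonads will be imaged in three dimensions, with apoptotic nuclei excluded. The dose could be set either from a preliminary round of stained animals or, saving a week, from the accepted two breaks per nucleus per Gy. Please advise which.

**Comments.** Heavily stained dying cells would be the common objection, but you already exclude them. My concern is that the second option applies a rule outside the group that produced it, which makes the newcomer seem more familiar than it is. A shell-layering test from fossil lobsters, for instance, labels prawn moults as carcasses.

Your rule derives from mammalian cells and crossover markers, and I suspect it would leave you with too few foci. C. elegans can show about 0.7 induced foci per Gy at one hour, only a third of the accepted yield. This is unexplained and inconsistent between laboratories, so check your species by taking the first option.

1. Use the C. elegans counts, about 12 at 10 Gy and 25 at 30 Gy, as provisional guides.
2. Score six or more gonads at each of 0, 10, 20, 30 and 45 Gy, over two replicates.
3. Interpolate and confirm independently. Prefer 30 Gy or less if location matters, because 60 Gy can shift C. elegans foci along the chromosomes.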